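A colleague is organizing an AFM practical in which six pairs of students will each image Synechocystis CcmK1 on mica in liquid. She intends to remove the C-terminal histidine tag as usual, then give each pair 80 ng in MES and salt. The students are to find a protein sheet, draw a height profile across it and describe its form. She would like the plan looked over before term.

I would drop the digestion, because the students will find no sheets under those conditions. Once cleaved, CcmK1 requires magnesium and about eight times the load, and then lies flat. With its cationic tail intact, it assembles sparingly loaded samples into mosaics of shallow dishes. Tell the class that neither form is proven native, since direct adhesion could press out a natural curve or the tail could help create one. Give each pair 80 ng of uncut protein in 2 μL of magnesium-free 10 mM MES, 300 mM NaCl, pH 6.5.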